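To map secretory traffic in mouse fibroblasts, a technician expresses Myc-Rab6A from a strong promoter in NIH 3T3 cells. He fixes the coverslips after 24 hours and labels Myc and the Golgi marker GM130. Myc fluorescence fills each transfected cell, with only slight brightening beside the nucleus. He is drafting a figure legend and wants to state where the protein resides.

**1. Why would "barely associated with the Golgi" be a premature description?**

Fixative retains free Rab along with bound Rab, and strong expression can make the free protein bright enough to drown out an organelle. Overexpressed Rab12 behaves this way, looking diffuse with a tag at either end despite having a Golgi pool. Once crosslinked, the free protein cannot be rinsed away, so it has to leave while the cells are still unfixed.

**2. How should he prepare the next coverslips?**

He needs cold acetate buffer (110 mM potassium acetate, 2 mM magnesium acetate, 20 mM HEPES, pH 7.2) and a fivefold concentrate. On the day after transfection, he gently rinses the living fibroblasts twice in normal-strength buffer. The essential step is 5 minutes on ice in that buffer with 40 µg/mL digitonin, which perforates the cell surface and leaves organelles mostly intact. One normal-strength rinse, 5 minutes in the concentrate and another normal-strength rinse follow.

Only then does he apply 4% paraformaldehyde for 15 minutes. After a PBS wash, he blocks for half an hour in PBS containing 0.2 M glycine, 2.5% fetal bovine serum and 0.1% Triton X-100, and labels Myc and GM130.

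**3. What must he verify, and what can the legend claim?**

These settings come from Rab12 in HeLa cells, and other labs have had mixed success, so he must test them in fibroblasts. Directly fixed cells provide the comparison, and untransfected cells reveal antibody background. Soluble GFP should drain from the cytoplasm, and he should extract longer or with more digitonin if it stays. Cell loss or distorted GM130 means easing off. Because high salt can dislodge weakly bound protein, a lost Myc signal warrants using normal-strength buffer throughout.

The legend can say where extraction-resistant Rab6A lies. It cannot give the proportion bound in living cells or rule out other sites.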